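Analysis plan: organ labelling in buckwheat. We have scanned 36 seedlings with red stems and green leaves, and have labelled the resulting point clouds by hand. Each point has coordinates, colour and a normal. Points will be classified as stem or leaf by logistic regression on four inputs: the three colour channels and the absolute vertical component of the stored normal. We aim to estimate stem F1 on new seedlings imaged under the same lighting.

A point's colour and stored normal stay the same when its coordinates are moved. This is probably why very strong coordinate jitter, around 4-11% of plant height, can help a network such as PointNet++ trained on a few dozen plants. Positions become too unreliable to memorise while the other features remain usable.

Our classifier receives no positions and builds no spatial neighbourhoods. Jittering the coordinates would leave all four inputs identical, so we will fit it to the clouds as measured.

We will reserve six plants for final testing and divide the other thirty into five folds, keeping all points from a plant together. Each training plant will contribute the same number of randomly sampled points. Inputs will be standardised using the training folds alone, and the regularisation strength and decision threshold will be chosen by cross-validated stem F1.

We will then refit on all thirty plants and evaluate once on the reserved six. Stem precision, recall and F1 will be reported for each plant, so that variation between seedlings is visible.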